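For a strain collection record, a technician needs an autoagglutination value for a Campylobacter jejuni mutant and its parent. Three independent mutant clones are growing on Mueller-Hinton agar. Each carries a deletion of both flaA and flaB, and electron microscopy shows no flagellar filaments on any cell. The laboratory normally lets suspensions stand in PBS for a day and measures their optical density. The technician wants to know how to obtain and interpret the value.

Begin with what makes a suspension clear. Flagella help C. jejuni cells stick together, and the resulting clumps sink faster than single cells. The upper liquid therefore loses turbidity as agglutination proceeds.

Trouble can arise when flagella are only partly impaired. Those cells may still settle like the parent in PBS or plain broth, and it can take Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours, to distinguish them. Here, both flagellin genes are gone and no filaments are present. PBS is generally adequate for complete loss, so the usual procedure is appropriate.

Within the instrument's linear range, OD600 is roughly proportional to the concentration of suspended cells. The ratio of the later OD to the initial OD thus estimates the fraction remaining at the top. Subtracting that ratio from one gives the fraction lost, which leads to this expression:

Percent autoagglutination = 100 × (initial OD − later OD) / initial OD.

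The steps follow from that reasoning.

1. Harvest overnight growth of the parent and all three clones into PBS, so that culture age is matched.
2. Adjust each to an OD600 of 1.0, because density affects how often cells meet.
3. Dispense 5 mL into each of three glass tubes per strain.
4. Take the top 1 mL at once and measure it against a PBS blank.
5. Keep the remaining 4 mL in air at room temperature, avoiding any movement that would resuspend clumps.
6. At 24 hours, carefully draw off the top 1 mL and measure it.
7. Calculate the percentage for each tube, summarize each strain's mean and spread, and repeat with fresh cultures.

Expect the parent to settle and the mutant clones to stay almost entirely suspended. Enter the values with the medium, temperature and reading time, and interpret that pattern as the loss of autoagglutination expected without flagella.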